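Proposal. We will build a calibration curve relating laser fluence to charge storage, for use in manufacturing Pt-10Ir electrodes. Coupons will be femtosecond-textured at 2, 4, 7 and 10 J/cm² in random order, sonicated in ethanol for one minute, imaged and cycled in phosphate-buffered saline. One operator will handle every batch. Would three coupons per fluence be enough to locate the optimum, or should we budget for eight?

Review. The number depends on what the coupons represent, and each passes through an aggressive cleanup before its first inspection. Preparation tends to cost a specimen its most precarious parts, leaving no record that they existed. Moth taxonomists face this when extending a female's abdomen pushes stored bristles out of her pouches, which then seem to have held hardly any.

Here the precarious parts are microstructures on the pillars. Their loss lowers charge storage, and the penalty varies with fluence, so identical handling could still bend the curve and misplace the optimum. Eight coupons would only measure the distorted curve more precisely.

Near 10 J/cm², a single minute of sonication can remove 5–10 µm chunks from a surface that afterward appears undamaged. Please budget first for a CO₂-snow jet. It removes smaller pieces, up to 2–4 µm, with similar stability and generally more charge storage and capacitance. Set the spray using paired images of the same locations. Then pilot at least three coupons per condition, including uncleaned controls, for 45 cycles at 50 mV/s from −0.6 to 0.8 V against Ag/AgCl. Calculate your final replication from the scatter among stable, snow-cleaned coupons.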